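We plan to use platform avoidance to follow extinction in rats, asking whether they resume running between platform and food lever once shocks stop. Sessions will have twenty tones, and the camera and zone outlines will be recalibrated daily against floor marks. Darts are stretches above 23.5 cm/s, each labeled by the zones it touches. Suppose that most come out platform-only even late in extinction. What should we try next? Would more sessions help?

Many people would suspect that the zone outlines had drifted over the days, but your daily calibration takes care of that.

Before adding sessions, notice that one rule is doing two jobs: it detects an event, and it also decides where the event starts and ends. A criterion strict enough to pick out exceptional moments discards the ordinary ones leading into and out of them. For a movement, those are often the departure and the arrival.

At your cutoff, a 300 ms dart covers only about 7 cm. A rat that springs off the platform and then slows on its way to the lever gets a platform-only label, although it has crossed the chamber. You would undercount trips, and might conclude that avoidance persists in animals that are already going back for food.

So the next thing to try is reanalysis, treating each dart as possibly the fast fragment of a longer run. Merge fragments less than 0.8 s apart, take the track from 1 s before onset to 1 s after offset, and relabel it as platform, lever, both or neither. Record the order of visits, because a run to the lever and a retreat from it both count as "both". Any longer window touches more zones, so compare with equally long dart-free windows from the same rat, cue period and starting zone. Repeat with margins of 0.5 and 2 s, and put the original and extended labels side by side before deciding that extinction needs more days.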